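## One protein, two ring forms

Recombinant human RAD52 can contain open and closed rings that look identical by SDS-PAGE, intact mass and circular dichroism. In one lab's preparations, closed rings bind single-stranded DNA roughly tenfold more weakly, anneal it less well and lack the open form's stimulation by RPA. Deleting C-terminal regions increases the closed share, so an unseparated mutant could look defective even if its open rings work normally. Compare variants in matching forms, ideally open with open.

The gap itself may make open rings more active, or they may release more small oligomers.

## Check your preparations

Results differ between labs on both ring forms and RPA stimulation. Wild type is reproducibly about two-thirds open in one lab but shows only closed rings in another. Anyone comparing variants should run each protein, including wild type, on high-resolution cation exchange (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl) and identify the peaks by electron microscopy class averages. If both forms appear, separate them and test whether their activities differ.

Tags and deletions can shift elution, and mass photometry cannot distinguish the forms.

## Separate and assay

Open rings elute first. Hold the salt at that peak (0.278 M for untagged wild type) for five column volumes, resume the gradient, then gel-filter each pool separately.

Match ring concentrations, counting ten subunits per open ring and eleven per closed ring. These concentrations are nominal, because open rings can be smaller, and monomers and short oligomers can outnumber rings at 10 nM protein.

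Measure annealing in magnesium buffer with 0.33 nM 68-nucleotide strands, with and without 0.33 nM RPA. Titrate from below one ring per strand, because excess RAD52 inhibits. Expect no RPA stimulation with 40-mers and RPA each at 0.13 nM. That is not a like-for-like comparison, so either length or concentration could be responsible.

## How far it holds

Two peaks occur with untagged protein from E. coli and Flag-tagged protein from Sf9 cells. His-tagged bacterial protein can show only closed rings, but the lab and methods also differ, so the cause is unknown. The activity differences apply to untagged bacterial protein in vitro, as does the shift on deleting residues 239–290 or 401–418. Check before extending this to other mutants, tags or cells. The isolated N-terminal domain gives one peak and crystallizes as closed rings.

Direct comparison remains right when both proteins have the same single form. When they share no form, a defect cannot be assigned to the deleted residues alone.

## What to do by default

Identify each preparation's forms, report their proportions, and compare matching pools before assigning a function to deleted residues.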